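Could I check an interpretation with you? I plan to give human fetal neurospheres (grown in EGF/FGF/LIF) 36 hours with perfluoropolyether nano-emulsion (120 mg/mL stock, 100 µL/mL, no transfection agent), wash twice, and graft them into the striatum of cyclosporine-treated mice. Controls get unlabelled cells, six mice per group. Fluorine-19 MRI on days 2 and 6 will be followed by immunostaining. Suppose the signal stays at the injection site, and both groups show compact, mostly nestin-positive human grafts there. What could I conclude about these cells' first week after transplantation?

Let's start with what each readout gives us. Fluorine MRI locates the label, while staining locates human cells and indicates their state.

Could the droplets change the cells' behaviour? Perfluoropolyether is very inert, and we have unlabelled grafts for comparison. An effect large enough to explain the compact, immature grafts should leave the controls more dispersed or differentiated. They look alike, so that explanation fails, although subtle changes in division remain unmeasured.

Could the signal mislead us? Label can persist in dead cells or macrophages, and a few migrating cells would fall below MRI detection. But we find human, nestin-positive cells where the signal is, in compact grafts, which argues against either complete graft loss or extensive unseen migration.

So we can conclude that the detectable grafted cells stayed largely at the injection site and mostly retained a neural progenitor phenotype through day 6, as is reasonable for human cells this early. MRI correctly located the grafts, and labelling had no gross effect on their distribution or nestin expression. We haven't measured the fraction surviving or established their later fate.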